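Can taking away more leave something that works better? In kinase mapping it can. A protein fragment may refuse a phosphate label while a shorter piece of it labels well, possibly because the longer one misfolds. Performance needn't fall steadily as parts are removed.

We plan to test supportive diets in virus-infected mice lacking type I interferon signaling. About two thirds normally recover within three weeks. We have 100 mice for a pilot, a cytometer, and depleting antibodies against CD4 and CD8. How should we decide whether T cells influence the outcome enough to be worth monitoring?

Here too, something can be removed by degrees, and a leftover part may do harm that complete removal would conceal. The pattern matches, though the mechanism in mice is unknown.

| Kinase mapping | Pilot |
|---|---|
| Whole protein | Both subsets present |
| Longer fragment, unlabelled | One depleted, perhaps more deaths |
| Shorter piece, labelled | Both depleted, perhaps normal survival |

Screening with both antibodies together could therefore wrongly strike T cells off your list.

Mice lacking both subsets can outlive mice lacking either one. Findings differ between models, so check yours with four concurrent groups of 25: isotype, anti-CD4, anti-CD8 and both. That size detects only large effects. Maintain depletion, weigh daily, and measure tissue virus at three weeks. Keep monitoring T cells if any depletion changes survival, recovery or clearance.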